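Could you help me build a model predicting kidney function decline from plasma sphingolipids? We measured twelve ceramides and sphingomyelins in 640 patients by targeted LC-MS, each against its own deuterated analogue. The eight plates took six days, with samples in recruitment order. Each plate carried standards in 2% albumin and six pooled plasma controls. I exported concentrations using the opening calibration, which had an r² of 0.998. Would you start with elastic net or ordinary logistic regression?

Recalculate the concentrations before choosing. Sphingolipid area ratios can drift over days, even against exact deuterated analogues. A slope that climbs 20% makes late patients read 20% high, so either model could learn recruitment order as though it were biology. Your r² cannot reveal this.

Fit each plate's standards separately as R = a + bC, weighted 1/C, where R is the area ratio and C is concentration. For discovery, accept curves with r² above 0.99 and at least six standards within 25% of nominal. Then convert every patient and control with C = (R − a)/b, using the acceptable curve closest in injection time.

Plot slopes and control concentrations against time for each class, and compare the controls' coefficient of variation before and after recalculation. You want 25% or less, without trends or steps between curves. The direction and size of any drift must come from your own data.

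Then fit your model, with elastic net a reasonable choice for correlated lipids. Check whether outcomes cluster by plate, and hold out whole plates during validation.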